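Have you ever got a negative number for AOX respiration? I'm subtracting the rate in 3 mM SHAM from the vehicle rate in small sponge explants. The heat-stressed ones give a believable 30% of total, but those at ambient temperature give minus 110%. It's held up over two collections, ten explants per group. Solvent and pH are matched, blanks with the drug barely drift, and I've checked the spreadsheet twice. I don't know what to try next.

Negative values are a known problem with SHAM. In intact, unstressed animals it can raise oxygen uptake, and yours roughly doubles, swamping any AOX inhibition. Stress can remove or reverse the rise, so the heated group's 30% is suspect too. Drop the subtraction for both groups.

For the real comparison, add 1 mM pH-adjusted KCN first, then titrate SHAM, confirming separately with 50 to 200 µM n-propyl gallate. Cyanide suppresses haem peroxidases, though it may itself raise uptake, probably because AOX yields less ATP per oxygen. Report what SHAM then removes as AOX capacity, since electrons reroute when either pathway is blocked, and remember that symbionts may contribute. If the inhibitors disagree, fall back on cyanide-resistant respiration plus sponge-specific AOX expression.

Stimulation isn't universal, so check it at both temperatures. Try 0, 0.1, 0.3, 1 and 3 mM SHAM with matched exposure times, recording each explant before and after dosing.

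The cause in animals is unsettled. My best bet is SHAM-stimulated peroxidase activity, as in plants, which tissue-free blanks would miss. Next is mitochondrial uncoupling at 3 mM, then altered pumping. Add 3 mM to seawater that has held explants, and to a particle-free extract with about 0.2 mM NADH, alongside a boiled control. Stimulation that disappears with boiling or catalase (around 1,000 U/mL) points to peroxidase, so change inhibitor. Otherwise, test dissociated cells. Stimulation despite oligomycin suggests uncoupling and calls for a lower dose, while an effect confined to intact explants suggests pumping, which using cells avoids.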